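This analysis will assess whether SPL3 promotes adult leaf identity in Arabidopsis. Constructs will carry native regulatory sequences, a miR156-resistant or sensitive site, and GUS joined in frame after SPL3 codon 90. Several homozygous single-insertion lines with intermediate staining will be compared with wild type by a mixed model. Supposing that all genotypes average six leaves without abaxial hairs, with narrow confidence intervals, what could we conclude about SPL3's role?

If SPL3 promotes adult identity, an active miR156-resistant version should bring abaxial hairs forward, giving fewer than six hairless leaves. Reading an unchanged count therefore depends on the fusion protein working. A bulky GUS tag might interfere, but the position of the junction is more decisive. SPL3 is only about 130 residues long, and its DNA-binding SBP domain runs from roughly residue 50 almost to the end. Joining GUS after codon 90 removes much of that domain, including part of the zinc-binding structure and the nuclear localization signal. The product is almost certainly inactive as a transcription factor.

Staining would show only that the reporter is expressed. Every line retains its endogenous SPL3, so all should resemble wild type whatever the gene does, and narrow intervals cannot help.

Testing function requires full-length, untagged resistant and sensitive constructs, ideally alongside loss-of-function mutants. Six leaves in every genotype would show that these reporters leave the transition unchanged, but would allow no conclusion about SPL3's role in adult leaf identity.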